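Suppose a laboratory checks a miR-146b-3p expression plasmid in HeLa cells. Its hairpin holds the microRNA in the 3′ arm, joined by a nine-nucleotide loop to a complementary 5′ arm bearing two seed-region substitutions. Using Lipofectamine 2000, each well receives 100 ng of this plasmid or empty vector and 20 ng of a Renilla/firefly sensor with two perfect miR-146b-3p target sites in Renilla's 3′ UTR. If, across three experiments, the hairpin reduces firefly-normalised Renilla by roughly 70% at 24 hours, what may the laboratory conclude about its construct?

I first want to know which strand could be causing the repression. The sensor sites are complementary to miR-146b-3p, so a guide from the 3′ arm can pair with them and direct Argonaute 2 cleavage. The 5′ arm has essentially the same sequence as those sites and cannot pair with them. Even if some of it is loaded, it would have to hit another part of the reporter by chance, which is an unlikely source of a 70% drop. Its substitutions should limit any activity from its original seed, and two mismatches should still leave a processable stem.

Could the ratio fall without specific silencing? The hairpin might compete for expression machinery or stress the cells. However, both luciferases are on one plasmid, and the empty vector matches the DNA and lipid load. A general effect would have to suppress Renilla more than threefold relative to firefly, which is implausible at this dose after 24 hours. A sensor lacking the sites would confirm specificity, and I would expect it to stay roughly flat.

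I also wonder about processing, because Dicer sets the 5′ end of a 3′-arm guide and can cut at neighbouring positions. Perfect sites tolerate a shift of a nucleotide or two, whereas natural targets depend on the exact seed. Some heterogeneity is plausible, but it would matter for later claims about endogenous targets, and it does not undermine this check of activity.

So I would conclude that the construct works: it produces a functional guide from the 3′ arm that represses a perfectly matched miR-146b-3p sensor by about 70% in HeLa cells at 24 hours. The laboratory can proceed with it, leaving the precise 5′ end and repression of natural targets as separate questions.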